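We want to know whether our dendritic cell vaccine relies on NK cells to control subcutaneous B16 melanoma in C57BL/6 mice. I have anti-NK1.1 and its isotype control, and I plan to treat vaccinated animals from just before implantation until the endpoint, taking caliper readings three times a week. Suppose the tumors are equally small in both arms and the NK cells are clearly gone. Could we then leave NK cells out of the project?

You would need more evidence, because that reading assumes the antibody does nothing to hinder the tumor. In vaccinated BALB/c mice, a different depleting antibody, anti-CD4, appears to slow a marrow-homing MOPC315 myeloma. Whether this carries over to anti-NK1.1 and B16 is not established, but melanocyte origin alone is no guarantee. Any such braking could offset the loss of useful NK cells, and neither a nonbinding isotype nor an empty NK gate would expose it.

Run four arms together: vaccinated and unvaccinated mice, each given anti-NK1.1 or isotype. Use one tumor preparation and your intended injection schedule throughout. Look first at the unvaccinated pair, where smaller tumors under anti-NK1.1 would show an effect capable of concealing lost protection.

Should you see that, try a test in which the melanoma never meets the antibody. You could transfer lymphocytes from vaccinated donors, with or without NK cells sorted out, into separate naive mice before implantation. Success is uncertain, so begin with a small pilot.

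If depletion clearly weakens protection, count NK cells as contributors. Otherwise, keep them in the project, with their role unresolved, until you have ruled out a counteracting antibody effect.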